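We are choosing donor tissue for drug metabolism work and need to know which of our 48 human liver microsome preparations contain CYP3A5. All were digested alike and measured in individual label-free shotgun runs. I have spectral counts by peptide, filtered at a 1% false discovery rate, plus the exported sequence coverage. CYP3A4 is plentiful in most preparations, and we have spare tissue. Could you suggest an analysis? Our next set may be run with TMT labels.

The detail that matters is the plentiful CYP3A4, a very close relative of your target. In families like this, samples lacking a member can still yield several of its "unique" peptides. Misassignment and carryover are possible causes, and your filter excludes neither. Two peptides may therefore overcall presence, while insisting on none may prevent any negative call.

1. Retain peptides that match CYP3A5 alone and map them onto the protein. If possible, use an independently established negative to see your background.

2. Count the residues these peptides cover in at least one preparation. For each donor, divide the residues covered by that total and multiply by 100. Discard the exported coverage, which usually includes shared sequence.

3. Select non-overlapping exclusive peptides along the region and compare each one's counts across donors. Real protein gives substantial signal throughout, whereas background is scattered and much weaker.

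4. Plot each donor's coverage against the mean of those counts. Set cutoffs in the gap between groups. Without clear positives and enough peptides you cannot make these calls, and with a continuum you should report abundance.

5. Call nearly complete, strong signal present, and call partial, trace signal absent even when several peptides appear. Leave the rest unresolved. Strong but partial signal might reflect a variant or truncation.

6. Repeat this for an abundant P450 expected in every donor. If it falls along with CYP3A5, investigate loading and run quality.

7. Check donors from both groups with a specific antibody or sequencing. The test's error rates are unknown, and an absent call cannot exclude very low expression.

Do not carry the coverage test over to mixed TMT batches, where negative channels can show almost every peptide. Put known negatives in each batch, compare peptide intensities against theirs, and confirm independently, because positives may be only two or three times stronger.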